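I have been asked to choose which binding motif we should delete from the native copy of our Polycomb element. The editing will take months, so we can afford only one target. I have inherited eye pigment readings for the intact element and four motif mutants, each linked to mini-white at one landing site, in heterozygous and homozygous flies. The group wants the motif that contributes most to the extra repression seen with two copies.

Pigment from mini-white need not track copy number. Depending on the site, homozygotes can have many times the heterozygous amount with no element present. If I took a mutant's doubling to mean that pairing-sensitive silencing was gone, I could choose a motif whose loss leaves much of it intact. Ranking the mutants at this site would not tell me how much remains.

First, then, I need the same reporter with no insert at that site. There is too little evidence to guess its behavior. I will measure it alongside all five lines in both zygosities, using flies of one age and sex and replicate pools of 30 to 50 heads.

For each construct, I will take heterozygous over homozygous pigment and divide by the same quotient for the insert-free line, keeping the errors from all four terms. Suppose the insert-free line rose tenfold. A doubling mutant would score 5 and still be silencing, whereas complete loss would bring it near 1.

Next I will calculate insert-free pigment over construct pigment within each zygosity, where values above 1 mean repression. Both indices go in my report with the four readings, because a score could fall just through paler heterozygotes. I will also flag readings close to background, as their ratios will be unreliable.

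One site is not enough for this decision. I want at least two where the intact element scores strongly, each with its own insert-free line, and I will favor the motif whose effect recurs. To confirm that Polycomb is responsible, I will put the intact and insert-free lines into a Polycomb mutant background, transgene homozygotes included, expecting only the former to darken.

Then I can nominate a target. It will rest on reporter output in adult eyes, so the deletion itself must show whether the motif matters at the native locus.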